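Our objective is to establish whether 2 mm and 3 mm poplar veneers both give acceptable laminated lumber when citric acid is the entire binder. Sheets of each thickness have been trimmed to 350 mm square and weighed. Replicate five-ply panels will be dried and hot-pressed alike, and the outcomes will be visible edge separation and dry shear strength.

Every bond line will contain exactly one coated face, carrying 16.4 g of 50% solution (134 g/m²), opposite untreated wood. Coating both sides invites severe delamination, which could mask any effect of thickness. Marked faces will be checked before staged pressing at 180 °C, with a 3 MPa maximum. Shear will be judged against 1 N/mm², and any separation will prompt a search for reversed sheets or overspray. Because the case against two coatings is only qualitative, extra double-coated panels will be analysed separately as a check.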